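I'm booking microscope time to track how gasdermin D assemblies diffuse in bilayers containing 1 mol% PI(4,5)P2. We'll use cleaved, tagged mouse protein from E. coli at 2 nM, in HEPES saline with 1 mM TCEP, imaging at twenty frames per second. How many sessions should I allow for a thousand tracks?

Your yield depends on a buffer whose protectant hugely outnumbers the protein, and at that excess a marginal effect can govern binding. High salt can dim antibody staining of plant walls, for instance, probably by weakening attachment. Your TCEP could leave fields nearly empty and waste the booking.

At 1 mM, TCEP, DTT or 2-mercaptoethanol can suppress stable membrane association of nanomolar gasdermin D. The evidence across labs is inconsistent, so book one pilot comparing no reductant with 1 mM, minding stock carryover. Test for S-acylation by hydroxylamine capture too, since E. coli protein may already be modified at a cysteine you meant to protect. Count spots per area before assigning sizes, and budget sessions from the reductant-free track yield.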